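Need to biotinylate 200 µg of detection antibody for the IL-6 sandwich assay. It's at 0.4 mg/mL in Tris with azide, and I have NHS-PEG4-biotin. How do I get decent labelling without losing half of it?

Remove the Tris and azide and concentrate the antibody first, since Tris competes for the NHS ester and dilute protein labels inefficiently. Check that the stock has no BSA or gelatin, which would need removing by protein A or G.

- Put the 500 µL in a pre-rinsed 0.5 mL, 30 kDa centrifugal filter. Spin to about 50 to 100 µL and refill with PBS at pH 7.4 to 8, four times. Avoid overconcentrating, and rinse the membrane when collecting to finish at about 100 µL.
- Dissolve the biotin reagent at 10 mM in dry DMSO just before use, letting the vial warm before opening.
- Add 2.7 µL, a 20-fold molar excess for 200 µg of IgG, and leave for 30 to 60 minutes at room temperature. This typically gives a few biotins per antibody.
- Remove free biotin with one 0.5 mL spin desalting column equilibrated in PBS.
- Measure A280, then add BSA to 0.5% and azide or glycerol for storage. Keep azide out of the HRP step.

Use low-binding tubes throughout, and expect roughly 70 to 80% recovery. If your antibody sticks to filters, exchange it on a 2 mL spin desalting column instead and label at 0.4 mg/mL with a 40 to 50-fold excess.

Skip the HABA assay, which uses too much material, and titrate from about 0.05 to 1 µg/mL against your IL-6 standard and blanks.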